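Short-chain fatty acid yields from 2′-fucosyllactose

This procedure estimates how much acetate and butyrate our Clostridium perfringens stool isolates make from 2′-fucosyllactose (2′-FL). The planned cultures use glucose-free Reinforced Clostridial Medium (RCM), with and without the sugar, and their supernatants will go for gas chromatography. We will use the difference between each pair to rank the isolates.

1. Add cultures in yeast-Casitone medium (YC), which is YCFA without its fatty acids or usual sugars. C. perfringens strains that use little 2′-FL in RCM consume it in YC and make more organic acids there, so RCM alone can give capable isolates a yield near zero.

2. Incubate for 48 h with and without 1% 2′-FL. Include uninoculated medium for background and a known user to show that the assay works.

3. Run supernatants on thin-layer chromatography beside 2′-FL, lactose and fucose. Use requires sugar loss together with growth or acids above the no-sugar control. Cleavage that leaves both products behind is noted separately.

4. Otherwise, if the known user consumed the sugar, enter "use not detected" with the conditions.

5. For negatives carrying a GH95 fucosidase gene, look for both a signal peptide and a fucosyllactose transporter with its binding protein. Further media are mainly worthwhile with an intact gene and either feature, because enzyme and sugar must meet.

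6. Subtract each isolate's no-sugar acid concentrations from its 2′-FL values, and rank on the YC results, naming the medium.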